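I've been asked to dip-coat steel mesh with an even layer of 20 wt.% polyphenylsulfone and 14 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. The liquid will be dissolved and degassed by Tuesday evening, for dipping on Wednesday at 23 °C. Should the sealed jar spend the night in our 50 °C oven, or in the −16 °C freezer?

This looks like a storage question, but with a concentrated polymer blend, the waiting temperature can decide how many phases I have. Some blends separate when warmed and mix when cooled, so keeping them hot preserves the separation.

This one is known to be two-phase from 20 °C up to the solvent's boiling point. The oven would give me a cloudy, possibly layered liquid, and I might blame patchy coatings on the mesh.

So I'll choose the freezer. Chilling and returning to room temperature homogenizes this mixture, and separation resumes slowly. I'll gently remix any layers first and treat overnight as a trial hold, even if it gels. On Wednesday the jar gets a few hours on the bench, still sealed. If it's hazy, it needs longer in the cold. If it's clear and smooth, I'll dip promptly, without warming either liquid or mesh.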